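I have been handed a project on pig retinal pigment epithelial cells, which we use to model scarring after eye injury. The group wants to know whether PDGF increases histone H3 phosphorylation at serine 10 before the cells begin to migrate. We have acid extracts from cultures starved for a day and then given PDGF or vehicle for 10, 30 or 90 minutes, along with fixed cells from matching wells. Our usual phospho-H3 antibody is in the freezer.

First I need to know what that antibody can see. Many H3S10ph antibodies cannot bind when lysine 9 is dimethylated, and in starved human fibroblasts the detectable EGF response falls on exactly those tails. If pig cells behave similarly, a real response could give me flat bands.

I'll make anti-H3K9me2S10ph my main probe, with our usual antibody and total H3 on parallel blots. Before using any extract, I'll spot 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides on nitrocellulose. The new antibody must recognize only the last.

The fixed cells will tell me whether cell cycle profiles match, which matters because mitotic cells carry plenty of the dual mark. I'll block with BSA, find each antibody's linear range, divide by total H3, and then divide by the mean normalized vehicle value. Each mark gets its own time course.

Findings vary between labs, and I can't assume that pig cells favor the same form. I'll check both before calling anything unchanged.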